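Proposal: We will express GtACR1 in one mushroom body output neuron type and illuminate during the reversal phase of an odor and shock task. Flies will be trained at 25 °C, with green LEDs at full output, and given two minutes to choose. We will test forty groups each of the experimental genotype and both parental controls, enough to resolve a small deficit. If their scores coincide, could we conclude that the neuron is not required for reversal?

Review: The customary objection to a negative result is low statistical power, but your sample is sized to detect even a small deficit.

My concern is that an adjustable intervention is applied at one strength, while the conclusion covers all strengths. That works only if the response keeps growing with the input. Systems with feedback need not behave so, and their response to a hard push may say little about a gentle one.

Here the input is green light and the system is a recurrent learning circuit. Silencing some of its output neurons alters reversal at a low dose, yet has no detectable effect at the highest. The evidence covers few cell types, and the reason is unknown. If yours behaves similarly, you would obtain a narrow interval around zero and dismiss a neuron that contributes.

A null at full output, however precise, is therefore inconclusive until you have tried dimmer light. Please test 1, 5, 20 and 100 percent with pulse timing fixed, measure irradiance at the flies, and run both parental controls at every level. Report each experimental-minus-control difference with its confidence interval, correct for multiple comparisons, and test the genotype-by-dose interaction. Repeat any effective dose in fresh flies. Reserve "not required" for a negligible effect across the series, with inhibition verified. Under the present design, write only that no effect was detected at this dose and that a contribution remains possible.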